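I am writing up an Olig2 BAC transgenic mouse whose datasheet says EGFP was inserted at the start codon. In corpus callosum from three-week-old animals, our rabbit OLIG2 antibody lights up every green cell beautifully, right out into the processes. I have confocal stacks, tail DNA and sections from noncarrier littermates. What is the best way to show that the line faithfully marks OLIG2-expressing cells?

OLIG2 is mainly nuclear here, so stained processes suggest that your antibody sees an OLIG2 fragment fused to EGFP. That would make even wrongly labeled cells double-positive. Check whether noncarriers lack the process staining. Then sequence from the 5′ untranslated region into EGFP, looking for in-frame native residues within the immunogen. Express any fusion in cultured cells and stain it. If the antibody binds, drop the overlap as evidence. Instead, compare how EGFP in carriers and OLIG2 in age-matched noncarriers each overlap with SOX10, which tests agreement between the populations.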